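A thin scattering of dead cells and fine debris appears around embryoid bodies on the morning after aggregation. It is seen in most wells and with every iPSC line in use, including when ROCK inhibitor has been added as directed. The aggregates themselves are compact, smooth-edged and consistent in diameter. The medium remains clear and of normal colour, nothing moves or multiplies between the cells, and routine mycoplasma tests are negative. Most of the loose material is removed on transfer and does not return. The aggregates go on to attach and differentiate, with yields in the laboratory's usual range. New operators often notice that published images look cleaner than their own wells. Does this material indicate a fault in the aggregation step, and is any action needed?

No, this is normal, and the aggregation step needs no correction. Some cells are always damaged during dissociation or fail to join an aggregate, and they die overnight. ROCK inhibitor reduces that loss but does not abolish it, so a thin scattering of debris the next morning is expected with any iPSC line.

The observations that matter are all reassuring. Compact, smooth aggregates of consistent size show that enough healthy cells were incorporated, and normal attachment and yields show that their performance is unaffected. Clear medium, negative mycoplasma tests and material that does not return after transfer give no reason to suspect contamination. Published images are usually selected fields, often photographed after washing or transfer, so they are a poor standard for an undisturbed well on day 1.

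Carry on with the existing protocol, keeping a few practical points in mind:

- Let the routine transfer remove the debris. Extra washes risk losing or damaging aggregates, and there is no reason to increase the ROCK inhibitor or prolong exposure.
- For a cleaner photograph, move a few aggregates with a wide-bore tip, let them settle by gravity for a few minutes, and resuspend them in fresh medium.
- Add pictures of typical wells before and after transfer to the protocol, ideally with a scale bar and the usual diameter range, so that new operators have a realistic reference.

The step would only deserve another look if the pattern changed, for example if debris became much heavier while the aggregates turned small, loose or ragged, or if yields fell. The first things to check then would be the condition of the starting culture, the time in dissociation reagent and the force of pipetting. As things stand, new operators who see this halo around a well-formed aggregate can be told that they have done the procedure correctly.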